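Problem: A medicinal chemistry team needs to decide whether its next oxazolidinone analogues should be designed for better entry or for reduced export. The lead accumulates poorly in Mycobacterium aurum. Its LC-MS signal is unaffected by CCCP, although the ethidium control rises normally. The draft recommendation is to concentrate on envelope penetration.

Diagnosis: These data cannot set the design goal. CCCP can increase ethidium without revealing another compound's efflux, so even proton-driven pumps remain possible. Evidence for this failure is limited to one drug and transporter in one species. Check your lead genetically before committing to synthesis.

Action: Deplete candidates from several transporter families by CRISPRi for 18–24 hours, including a non-targeting control. Fix half of each culture in 4% paraformaldehyde for one hour. Expose both halves to 20 µM lead for four hours, then wash twice cold. Divide pellet signal by the product of initial medium signal and optical density, normalizing both signals to an internal standard.

Calculate the depleted-to-undepleted ratio separately for live and fixed replicates. A live-only increase favors designing against export, provided active transporter reverses it and an equally expressed inactive version does not. An increase in both favors improving entry, though efflux may coexist.

Caution: Confirm that fixation abolishes ethidium's CCCP response while preserving a known wall defect's effect. Metabolism-dependent uptake or breakdown makes the comparison unreliable.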